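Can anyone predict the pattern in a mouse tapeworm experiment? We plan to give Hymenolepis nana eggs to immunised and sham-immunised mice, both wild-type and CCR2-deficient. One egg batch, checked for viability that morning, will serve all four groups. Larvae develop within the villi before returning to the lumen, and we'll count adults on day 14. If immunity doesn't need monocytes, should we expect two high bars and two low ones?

People will warn you about variable egg quality, but a single checked batch covers that.

Your prediction assumes that animals missing some of their wound-response cells will get through a wounding challenge. Cells can be unnecessary for removing an invader yet essential for living with the harm it does, and then it is the unprotected controls that disappear.

When larvae rupture the villi, your sham-immunised knockouts are the exposed group. You could have only three bars, or a fourth lowered by the loss of heavily infected mice, making knockout protection look weak.

With the nematode Heligmosomoides polygyrus, a routine 200 larvae can kill unvaccinated CCR2 knockouts, with gut bleeding at emergence on days 7–9, while vaccinated knockouts survive and clear the worms. The reason is unresolved, and your shallower infection may prove harmless.

Find out in a few unimmunised knockouts, under humane endpoints, checking weight, pallor and faecal blood from before your parasite's own emergence until well after it. If they sicken, collect matched samples while larvae are still in the villi. Publish survival with the counts, and compare the two immunised groups directly, using sham-immunised wild types to show that the eggs took.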